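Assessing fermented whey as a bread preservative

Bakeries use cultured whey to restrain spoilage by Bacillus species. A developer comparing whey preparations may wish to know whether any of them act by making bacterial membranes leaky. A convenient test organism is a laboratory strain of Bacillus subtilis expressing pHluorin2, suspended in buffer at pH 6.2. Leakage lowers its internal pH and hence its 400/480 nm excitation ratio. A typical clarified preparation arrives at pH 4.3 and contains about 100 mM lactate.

The whey must be adjusted to pH 6.2 with NaOH before it meets the cells. Material of this composition can diminish the reporter's fluorescence and obliterate both excitation maxima, even after equal-volume mixing with 200 mM MES. A ratio taken from such a spectrum can either mimic damage or conceal it. Acid and lactate can also kill bacteria jointly, confounding the search for other active ingredients.

Combine adjusted whey and cell suspension 1:1, alongside unfermented whey at the same pH and a fully permeabilized control. After 30 minutes, measure emission at 520 nm with excitation at 400, 440 and 480 nm. The curvature of a parabola through these points is given by

a = (F400 − 2×F440 + F480)/3200.

A positive value indicates a valley between the maxima and permits comparison of the ratio with the controls. Zero or a negative value calls for a pH check and a new measurement, even when the ratio suggests healthy cells.

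Direct evidence for the loss of peaks is limited to a Listeria sensor. Workers using Bacillus should therefore compare complete spectra obtained with native and adjusted whey.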